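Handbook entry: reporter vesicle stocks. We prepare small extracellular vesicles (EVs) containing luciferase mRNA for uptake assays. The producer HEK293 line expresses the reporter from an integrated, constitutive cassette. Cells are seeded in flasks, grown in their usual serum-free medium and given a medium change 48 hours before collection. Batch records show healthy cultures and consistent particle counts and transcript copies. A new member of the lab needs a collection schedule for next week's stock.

Keep the usual single collection at 48 hours.

1. Confirm that you have the integrated line, because the source of expression matters. After one round of plasmid nanoelectroporation, EV mRNA can peak around 8 hours and fall while particles keep coming, so a long collection dilutes the loaded vesicles. This line transcribes its reporter continuously and receives no pulse. There is no burst after poration to catch.
2. Seed at the usual density and change the medium as scheduled. This keeps the batch comparable with earlier stocks.
3. Collect at 48 hours and record viability, since dying cells contaminate the preparation. Stopping at 8 hours would sacrifice material with no reason to expect better loading.
4. Isolate small EVs by size exclusion and treat their RNA with DNase. Include a control without reverse transcriptase, because the integrated gene can also amplify.
5. Divide transcript copies by particle number and compare the result with the batch records. If it is in the normal range, aliquot the stock as usual.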